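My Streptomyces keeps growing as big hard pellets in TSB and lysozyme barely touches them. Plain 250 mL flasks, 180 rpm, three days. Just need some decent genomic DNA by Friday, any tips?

I'd start a fresh culture today and harvest it young, because three-day pellets are dense and their walls resist lysozyme. Use 25 to 30 mL of TSB with 0.5% glycine to weaken the walls, in a baffled flask or with a stainless steel spring or sterile glass beads, at 28 to 30 °C and 220 to 250 rpm. Inoculate heavily with spores or crushed pellets and harvest at 24 to 36 hours. Run a second flask without glycine, since it slows some strains.

Meanwhile, try the pellets you have, as they may well be good enough. Wash them in 10% sucrose, freeze half as insurance, and break up 50 to 100 mg with a glass homogeniser or micropestle. Grinding under liquid nitrogen is even better. Resist using more, because overloading gives poor lysis and dirty DNA.

For either batch, resuspend in 500 µL of SET buffer (75 mM NaCl, 25 mM EDTA, 20 mM Tris, pH 7.5) with fresh lysozyme at 2 to 5 mg/mL and RNase A at 0.1 mg/mL. After an hour at 37 °C, add proteinase K to 0.5 mg/mL and SDS to 1%, and leave it at 55 °C for two hours. It's worth testing a drop with SDS first. If it doesn't turn clearer and stringy, give the lysozyme longer.

Add NaCl to about 1.25 M, mix gently with an equal volume of chloroform, spin, and precipitate the upper layer with 0.6 volumes of isopropanol. Spool or spin down the DNA, wash it in 70% ethanol and dissolve it in 10 mM Tris, pH 8. Aim to do this by Thursday so it can dissolve overnight.

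If lysis is still poor, 30 to 60 seconds of bead beating followed by a column kit is a dependable fallback. The DNA will be fine for PCR or Illumina, but for long reads, stick with gentle lysis and wide-bore tips.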